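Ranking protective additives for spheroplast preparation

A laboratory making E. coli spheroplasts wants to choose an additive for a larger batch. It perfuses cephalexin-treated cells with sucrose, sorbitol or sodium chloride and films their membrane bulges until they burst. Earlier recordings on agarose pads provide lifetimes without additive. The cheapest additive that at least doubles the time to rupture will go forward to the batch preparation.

The usual calculation divides each perfused lifetime by the pad lifetime, but this awards the additive any benefit of flow. Bulges rupture because they enlarge as the wall defect widens. Even a weak current can break them free, after which they persist at constant size. A useless additive could thus pass the threshold.

Take the denominator from an additive-free perfusion with the same device, rate, antibiotic and switching procedure. Image at least every two seconds, and time bulges from a fixed radius, such as 0.2 μm. Censor any that wash away or remain at the end.

Classify a bulge as detached once it shows a gap or moves on its own, and record its parent's fate separately. For every additive, tabulate the detached fraction alongside lifetimes with and without these bulges. Analyze detachment as a competing outcome, since merely discarding it preferentially removes long survivors. Bootstrap the comparisons before choosing.

Evidence for the flow effect is modest. If attached control bulges also outlast those on pads, examine other platform differences and repeat with the pump slowed or stopped.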